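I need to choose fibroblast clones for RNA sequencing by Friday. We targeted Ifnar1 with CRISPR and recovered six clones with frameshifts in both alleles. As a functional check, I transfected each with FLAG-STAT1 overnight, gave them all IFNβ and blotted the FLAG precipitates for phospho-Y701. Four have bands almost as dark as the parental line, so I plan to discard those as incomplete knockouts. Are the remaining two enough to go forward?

Keep all six, because this blot cannot tell you which retain a receptor. Transiently overexpressed STAT1 can be phosphorylated on Y701 with no IFNAR1 present. Your four dark clones may be true knockouts, and the two faint ones may simply have taken up less plasmid.

Plate each clone and the parental line without transfection, adding a verified receptor knockout if you can borrow one. Leave one well untreated and give another IFNβ for an hour. Blot lysates for endogenous phospho-Y701 and total STAT1, take their ratio in each lane, and divide the treated ratio by the untreated one. Sequence the clones that remain blank or near onefold while the parental cells respond strongly.

To explain the first blot, repeat it at several FLAG-STAT1 doses with untreated and empty-vector wells. A resting band that grows with dose and persists in a verified knockout points to overexpression. Evidence for this effect is limited and it varies between systems, so let the untransfected cells decide which clones you keep.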